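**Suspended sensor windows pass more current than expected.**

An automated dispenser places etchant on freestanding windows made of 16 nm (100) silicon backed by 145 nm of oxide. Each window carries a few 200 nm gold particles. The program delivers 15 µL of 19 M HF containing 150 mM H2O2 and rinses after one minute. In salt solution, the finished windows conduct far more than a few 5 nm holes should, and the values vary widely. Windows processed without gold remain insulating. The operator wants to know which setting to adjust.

The reservoir holds 150 mM peroxide, which is nearly ten times too much for such thin silicon with oxide directly beneath it. Suspending the window and automating delivery do not remove that oxide. It probably prevents downward etching, so gold that is well supplied with oxidant cuts sideways. The resulting slits stay below 10 nm in width but can reach micrometers in length, which would explain large, scattered currents. Satisfying the bulk rule, [HF]/([HF] + [H2O2]) > 0.7, does not rule them out.

**Confirm the cause.** Examine a failed window by SEM, starting with views several micrometers across. Magnify any fine lines and look for elongated undercuts. Surface tracks alone are inconclusive, because good baths occasionally leave them too.

**Correct the process.**

1. Replace the etchant with a fresh 160:320:1 mixture, by volume, of water, 49% HF and 30% H2O2. Peroxide falls to about 20 mM while HF stays near 19 M. Stopping at 40–80 mM is unreliable.
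2. Purge the old mixture from the HF-compatible lines. Use full HF precautions throughout, since a small skin exposure can be fatal.
3. Keep the 200 nm particles. Their diameter is well above 1.1 times the silicon thickness, so they should detach in this bath.
4. Mask the exposed backside oxide, dispense 15 µL onto a spare chip, and rinse after about 60 seconds.
5. Inspect wide SEM fields again. If slits remain, cut the peroxide by half without changing HF, and run another spare.
6. Check by differential interference contrast microscopy that the undercuts are circular. With this oxide, count those wider than 180 nm as likely open channels.
7. Verify pore diameters of about 4–5 nm by TEM before resuming production.

**Recheck after changes.** The working peroxide range is only qualitatively established, at a single HF concentration. Repeat the shape check if you weaken the HF or change the doping or catalyst. Avoid thinning the silicon to 5 nm, where it tends to fragment.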